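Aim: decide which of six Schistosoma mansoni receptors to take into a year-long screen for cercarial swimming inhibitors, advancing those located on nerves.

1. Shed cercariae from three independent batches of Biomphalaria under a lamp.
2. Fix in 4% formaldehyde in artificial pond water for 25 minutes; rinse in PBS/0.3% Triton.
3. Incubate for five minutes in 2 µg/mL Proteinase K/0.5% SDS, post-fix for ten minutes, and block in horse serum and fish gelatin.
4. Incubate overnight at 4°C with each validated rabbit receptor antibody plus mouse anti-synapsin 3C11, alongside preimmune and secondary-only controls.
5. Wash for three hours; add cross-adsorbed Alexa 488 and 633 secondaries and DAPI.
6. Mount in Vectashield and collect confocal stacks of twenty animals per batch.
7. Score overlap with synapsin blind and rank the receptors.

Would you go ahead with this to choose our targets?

The ranking is useful only if the stain reveals the nerves that control swimming. Several technical worries are already covered. The cercarial surface resists antibodies, but detergent and brief digestion address access. The acetabular glands can bind antibodies nonspecifically, but preimmune and secondary-only controls should expose that. Cross-adsorbed secondaries and widely separated dyes make false overlap from channel mixing unlikely.

The larger concern is anatomical. A cercaria swims with its tail, which has its own neuromuscular machinery and can keep beating after separation from the body. Synapsin marks vesicle-rich terminals, so its signal will be dominated by the dense neuropil of the cephalic ganglia and body cords. Fine tail nerves may label weakly or not at all. Digestion sufficient to open the body could also damage epitopes in the slender tail, and tails readily detach during handling.

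A receptor abundant in the ganglia could therefore rank first while one on tail motor nerves scores as non-neural. The images would still look convincing, because bright ganglia suggest successful staining. Negative controls cannot reveal missing signal, antibody validation does not establish preservation in the tail, and all three batches would share the bias. Body receptors might still influence swimming, but the most direct candidates could be discarded before a year of screening.

The plan should go ahead with two changes. First, pilot the staining on intact cercariae with and without Proteinase K/SDS, checking whether 3C11 reveals tail nerves against an independent marker, such as a tubulin antibody that traces neurites. Second, score body and tail separately, using the preparation and marker shown to work in each, and give priority to receptors on tail nerves. Tails without a visible neural reference should count as unscorable rather than negative. It is uncertain whether tail labelling will fail under these exact conditions, but the risk that whole-animal overlap would favour the wrong receptors is substantial enough to settle before choosing targets.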